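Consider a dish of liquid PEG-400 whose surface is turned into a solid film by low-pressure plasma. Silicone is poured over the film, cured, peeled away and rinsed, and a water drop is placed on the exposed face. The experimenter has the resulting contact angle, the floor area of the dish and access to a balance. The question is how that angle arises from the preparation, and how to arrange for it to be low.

The drop reports which material ended up outermost. Transferred skin gives about 0–20°, while exposed silicone gives about 115°. A low angle therefore requires a skin that closes and survives casting, which plasma exposure alone cannot ensure.

Let the skin buckle with peak-to-valley height H. Its troughs lie about H/2 below the original surface, so they reach the floor only if the liquid depth d is at most H/2. With H around 40–100 μm, the reach is 20–50 μm. Thus 20–30 μm allows support, and depths beyond about 50 μm do not. This contact is deduced, so for another liquid, test a range of depths starting below H/2.

Since mass equals density times area times depth, d in micrometres equals 10,000m/(1.123A), for m in grams and A in cm². The required loading follows as 2.2–3.4 mg/cm².

To spread so little, activate the dish with Ar/O2 plasma, weigh it and flood it with 0.1 g/cm². Drain it inverted at about 35° under vacuum for an hour, reweigh, and adjust the time to reach that loading before forming the skin.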